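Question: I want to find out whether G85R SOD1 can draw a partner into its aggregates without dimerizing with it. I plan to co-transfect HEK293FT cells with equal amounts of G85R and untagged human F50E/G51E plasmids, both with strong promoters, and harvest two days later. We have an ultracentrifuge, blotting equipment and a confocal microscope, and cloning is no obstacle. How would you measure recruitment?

Best answer: Start from the fact that your partner was engineered to lose an interaction. Such changes can cost a protein more than the intended function, and it may end up where captured protein would go without anything having captured it.

For you, that place is the detergent pellet, so simple fractionation would overstate recruitment. Purified F50E/G51E folds almost normally, yet after two days in your cells it is roughly as insoluble by itself as the disease mutant A4V. The missing dimer contacts may be responsible, but that is unsettled.

Express it alone first, beside wild type and A4V, and calculate pellet signal over supernatant signal. If that baseline is high, compare it with and without G85R at 24 and 48 hours. Don't subtract a fixed background, since co-expression lowers the insoluble amounts of both proteins at the earlier time. Even a shared pellet does not prove shared aggregates.

For association, make fluorescent fusions, treat with 0.1% saponin for 30 minutes before fixing, and look for monomer retained in G85R inclusions. Human monomer fusions alone wash out, which suits imaging but tells you nothing reassuring about pelleting. Avoid the dimerizing TurboRFP, express each fusion alone, and swap the tags. If retention appears in only one arrangement, report it as inconclusive.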